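Someone screening for genes that make stem cells differentiate would naturally assume that several days of culture give clearer hits than one. In fact, potent genes act within a day, and their cells then lose ground to faster-growing, undifferentiated neighbours. Waiting removes the strongest responders from the pool.

An immunologist might similarly trust overnight stimulation to distinguish two T cell receptors. But the activation marker being measured reaches a plateau, letting the weaker receptor close a gap that was plain at four hours. The mechanisms differ, yet both endpoints conceal an earlier contrast.

Try applying this in the following exercise.

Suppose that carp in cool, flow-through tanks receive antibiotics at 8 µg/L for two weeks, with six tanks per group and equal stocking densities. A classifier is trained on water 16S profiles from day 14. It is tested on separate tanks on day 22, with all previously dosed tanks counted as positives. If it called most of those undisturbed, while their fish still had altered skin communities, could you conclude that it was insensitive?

To solve this, notice that the test comes eight days after the stimulus ends. Continuing turnover can close a gap in that time, leaving nothing for even a good detector to find. The shifted bacteria are probably flushed out and replaced, as the responding stem cells are displaced, until the two sets of tanks match like the overnight receptors. Correct calls would then be scored as misses, and a useful classifier rejected.

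So the conclusion would not follow. Water can lose its detectable shift within a week even while skin remains altered. Test sensitivity on held-out day 14 water with confirmed divergence, since earlier low-dose samples may not yet have shifted clearly. Compare day 22 water with day 22 controls, independently of the classifier, and count it as disturbed only if excess divergence remains.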